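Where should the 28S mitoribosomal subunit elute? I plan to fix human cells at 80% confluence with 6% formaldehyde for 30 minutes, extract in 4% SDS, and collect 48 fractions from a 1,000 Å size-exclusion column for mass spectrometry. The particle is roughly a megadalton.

Best answer: That mass applies only if the particle survives extraction. Preparing a sample tends to strip away its least stable associations. In yeast, for example, RNA–DNA hybrids at rapidly induced genes can be missed, probably lost during DNA purification, while a control gene keeps its signal. Your SDS will free every subunit that isn't covalently attached, so assembled ribosomes could look absent.

Expect late elution, as monomers of tens of kilodaltons. Although this fixation holds many cytosolic and membrane complexes, it fails for the 28S subunit and most of matrix-facing Complex I, probably through inadequate crosslinking. Keep the late fractions, calibrate in your SDS running buffer, and verify linking in each compartment before predicting sizes. To see your subunit assembled, run a native extract.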